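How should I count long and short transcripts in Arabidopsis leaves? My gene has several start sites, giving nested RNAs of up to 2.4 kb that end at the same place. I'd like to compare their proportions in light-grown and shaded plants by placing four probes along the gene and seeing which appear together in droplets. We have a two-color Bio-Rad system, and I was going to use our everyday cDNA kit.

Change the priming first. Everyday kits usually contain random hexamers, which can copy one RNA as several separate cDNAs. These enter different droplets and look like short transcripts. A one-step kit is no automatic cure, because it can miss regions in four-region assays.

The recipe below is established for one transcript family in liver cells and tissue, and its full-length yield is unknown. Linkage results also differ from lab to lab, so run a standard through it before your leaves.

1. Obtain a synthetic RNA with all four regions at their natural spacing. Confirm by electrophoresis that it is nearly intact, because fragments without the priming site go uncounted and can hide losses.
2. Treat leaf RNA with DNase and aim for an integrity number above 9. Chloroplast rRNAs can lower that score, so inspect the trace too. Degradation moves counts toward short forms.
3. Reverse transcribe 500 ng of leaf RNA with SuperScript IV and one gene-specific primer in the shared end, downstream of every amplicon.
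4. Dilute until fewer than 20% of droplets contain any target.
5. In each 20 µL reaction, use 5 µL diluted cDNA, 5 µL 4× ddPCR Multiplex Supermix, 1.8 µM primers (presumably per pair) and 0.27 µL of 300 mM DTT. On each dye, use one probe at 250 nM and the other at 500 nM.
6. Run the standard in replicate, well below 20% occupancy, alongside a no-reverse-transcriptase control. Apply Poisson correction for chance sharing and compare its intact fraction with electrophoresis.
7. If the droplet value is far lower, recheck the standard for damaged ends, which electrophoresis can miss. A sound standard means linkage is being lost, though it doesn't show how. Change priming or workflow and repeat.

Unfinished cDNAs could resemble middle-length transcripts, so watch for those patterns in the standard. Once its two integrity estimates agree, keep that protocol and compare light with shade.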